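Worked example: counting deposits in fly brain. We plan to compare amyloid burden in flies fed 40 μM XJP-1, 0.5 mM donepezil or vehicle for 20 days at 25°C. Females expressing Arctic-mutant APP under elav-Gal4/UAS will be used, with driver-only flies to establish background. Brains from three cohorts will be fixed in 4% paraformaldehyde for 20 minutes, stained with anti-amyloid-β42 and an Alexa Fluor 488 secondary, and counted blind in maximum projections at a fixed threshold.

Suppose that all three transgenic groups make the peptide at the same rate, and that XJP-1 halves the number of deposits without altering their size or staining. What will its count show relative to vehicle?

Elav-Gal4 drives the UAS transgene in neurons, and amyloid peptide released from APP accumulates into deposits. The antibody and fluorescent secondary make these visible as spots, which are counted when they exceed the fixed threshold. The count therefore depends on how many deposits there are and on whether each is large and bright enough to register.

A drug that weakened Gal4/UAS expression could also give fewer spots, simply by supplying less peptide. That would require production to differ between treatments, and here all three transgenic groups make peptide at the same rate, so it cannot account for the difference. Because size and staining are unchanged, a deposit is equally likely to pass the threshold in either group. Provided the spots are reasonably well separated in the projection, their count follows the true number.

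After subtracting the driver-only background, **XJP-1 brains will show about 50% of the vehicle count**. For illustration, 100 deposits per brain with vehicle would become about 50 with XJP-1, reflecting a real reduction in deposition.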